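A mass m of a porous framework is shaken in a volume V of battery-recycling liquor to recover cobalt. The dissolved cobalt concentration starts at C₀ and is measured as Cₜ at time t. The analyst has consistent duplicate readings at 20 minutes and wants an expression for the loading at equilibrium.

Conservation of cobalt gives mq = V(C₀ − Cₜ), so loading is q = (C₀ − Cₜ)V/m. Its slope equals capture rate minus release rate. If the solid transforms, release can dominate, reproducibly and despite excess sorbent. Early q therefore sets no lower bound. Equilibrium requires a lasting zero slope, so sample repeatedly through 24 hours and use several agreeing late points. Copper on ZIF-8 can finish roughly 20–25% below its half-hour loading, although laboratories disagree. Plot your own cobalt curve to see whether any decline occurs.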